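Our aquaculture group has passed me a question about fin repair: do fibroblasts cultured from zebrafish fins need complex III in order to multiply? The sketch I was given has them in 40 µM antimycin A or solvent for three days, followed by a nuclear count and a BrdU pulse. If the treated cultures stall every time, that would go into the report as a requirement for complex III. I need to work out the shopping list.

The list needs more than one bottle. In rat H9c2 cardiomyoblasts, 50 µM antimycin A arrests growth or leaves it largely intact depending on the lot. Whether that holds for fish cells at my dose and duration is unsettled, so I won't assume that lots are interchangeable. Repeating the experiment from one bottle could never show me a difference between them.

I'll give sister cultures three lots from different suppliers on the same day, with matched DMSO controls and one serum batch. Each gets a baseline count, a final count and its own BrdU result, with no averaging across lots.

Should they disagree, I can't take a vote, because an arresting lot might simply block complex III more completely. The first thing I'd try then is titrating each against oxygen consumption and testing an unrelated inhibitor such as myxothiazol. Arrest by all three would send me to another serum batch and inhibitor before naming the target.

Today I'm ordering the three lots and reserving enough of one serum for the whole comparison.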